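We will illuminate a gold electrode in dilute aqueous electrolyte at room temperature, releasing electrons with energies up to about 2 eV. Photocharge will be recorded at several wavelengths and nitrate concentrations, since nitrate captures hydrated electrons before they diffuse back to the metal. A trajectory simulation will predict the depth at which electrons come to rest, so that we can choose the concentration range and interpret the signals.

Elastic collisions will be built from liquid-derived mean free paths paired with their own angular distributions. Borrowing amorphous-ice values with isotropic deflection would provide too little turning and place electrons too deep, understating their return to the gold. A multiplier cannot make those values work across energies.

We will obtain σ_el as 1/(nλ_el), taking n = 33.4 nm⁻³. Polar angles will come from the inverted cumulative distribution of (dσ/dΩ)sin θ, with uniform azimuths, and σ_el(1 − ⟨cos θ⟩) must match liquid momentum-transfer data. Ice will supply only vibrational losses.

Where the tables end, elastic values will rise as energy falls, and vibrational values will drop below a peak near 1 eV. We will report sensitivity to each assumption, noting that classical paths are questionable under 0.1–0.2 eV.

This approach has not worked equally well in every laboratory. Before using the depths, the analyst will check the model against published photoinjection distances and, in separate 8–14 eV runs, against the 7–8 nm root-mean-square separation from radiolysis. Passing only one is insufficient.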